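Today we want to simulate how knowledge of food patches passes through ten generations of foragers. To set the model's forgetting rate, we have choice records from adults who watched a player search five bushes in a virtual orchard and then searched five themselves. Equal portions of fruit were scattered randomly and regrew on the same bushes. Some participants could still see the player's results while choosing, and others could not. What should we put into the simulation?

You could tune one forgetting rate until it reproduces the difference in means, but you might build the wrong population. When results are hidden, a minority of adults may repeat the entire search, barren bushes included, however well they did in training. Forgetful foragers lose good patches. Exact copiers preserve good and bad patches alike and discover nothing. Similar averages today can therefore produce very different tenth generations.

Before fitting anything, take each participant's trials with at least one barren bush demonstrated, and calculate the fraction reproduced exactly. Classify those at one half or above as copiers. Estimate their share in each condition, and see how much of the gap survives without them.

If that subgroup appears, give it its own kind of agent, and fit forgetting to the others, counting skipped fruit bushes separately from revisited barren ones. Treat that rate as provisional, because hiding the results changes who ends up among the others. Take the copier share from your own records, since there is little evidence that it transfers between tasks, and rerun the simulation under several cutoffs.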